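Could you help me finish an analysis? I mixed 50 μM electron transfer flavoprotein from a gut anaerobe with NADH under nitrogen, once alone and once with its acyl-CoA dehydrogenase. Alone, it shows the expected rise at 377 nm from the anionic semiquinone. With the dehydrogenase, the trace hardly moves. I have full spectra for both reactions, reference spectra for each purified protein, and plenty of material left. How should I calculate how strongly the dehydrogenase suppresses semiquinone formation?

Your traces do not yet show suppression. A partner can lower the semiquinone's absorbance on binding, even while causing more of it to form. Fitting handles the offsets from NADH consumption and hydroquinone formation, but references from separate proteins would make it read a dimmer radical as less radical. The error is ΔA/(Δε × path length). With a semiquinone-minus-oxidized Δε of 6 mM⁻¹ cm⁻¹, a loss of 0.05 over 1 cm hides about 8 μM. I would let electron paramagnetic resonance (EPR) decide.

1. Titrate the flavoprotein anaerobically with dithionite until the 377 nm peak is maximal.

2. Mix this semiquinone with dehydrogenase at your working concentrations, adding no more reductant. Compare the spectrum with the dilution-corrected sum of the separate spectra, and time the change by stopped flow. A rapid drop without dehydrogenase reduction suggests binding. Confirm by EPR that no radical was lost.

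3. Freeze semiquinone standards from 5 to 80 μM. Record them under identical, nonsaturating EPR conditions and plot double integral against concentration. This assumes one radical per protein, so use an independent spin standard if conversion is incomplete.

4. Most importantly, freeze matched reaction endpoints with and without dehydrogenase and quantify both. Measure resting protein for background. Your product should be roughly 13–15 G wide, so exclude much narrower signals.

5. Cross-check with the hydroquinone–NAD⁺ charge-transfer band near 650 nm. If every protein forms that complex and each decay gives two semiquinones, expect radical = 2 × fractional decay × protein concentration. Extra electron acceptors alter this balance.

Report both yields from EPR, remembering that endpoints give no rates. Evidence for this masking comes from one protein pair, and binding may explain only part of a flat trace, so your dehydrogenase could behave differently. If mixed and summed spectra agree for the relevant redox states, go ahead with an ordinary fit.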